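Native gels and activity assays are meant to tell you whether an altered enzyme is intact. Yet a filament-forming enzyme can pass both and appear mostly as pairs of subunits under the electron microscope. Pairs are enough for catalysis, and weakened contacts possibly survive the gel but break on dilution or freezing.

Now think of algae after long storage. Their fluorescence ratio can look healthy with no measurable photosynthetic electron transport, because it never tests sustained work under light. In both cases, an incomplete system passes an undemanding test.

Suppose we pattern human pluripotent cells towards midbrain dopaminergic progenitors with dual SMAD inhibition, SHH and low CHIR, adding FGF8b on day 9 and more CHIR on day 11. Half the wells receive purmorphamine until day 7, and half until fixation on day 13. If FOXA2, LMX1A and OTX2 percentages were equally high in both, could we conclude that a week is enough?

We would be claiming equivalence from tests that partly finished cells also pass, and such tests hide later differences. Those three markers are our normal gel and our healthy ratio. Midbrain identity, with EN1, is the filament or the electron flow. We could approve the poorer schedule.

Indeed, extending purmorphamine can markedly raise EN1-positive cells while exactly those three percentages stand still. No analogy tells you that. It is a finding with thin evidence and no established mechanism. So repeat both schedules at 2 µM in at least three differentiations, count EN1/LMX1A double-positive cells among all nuclei, confirm OTX2 co-expression, and let that count set the duration.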